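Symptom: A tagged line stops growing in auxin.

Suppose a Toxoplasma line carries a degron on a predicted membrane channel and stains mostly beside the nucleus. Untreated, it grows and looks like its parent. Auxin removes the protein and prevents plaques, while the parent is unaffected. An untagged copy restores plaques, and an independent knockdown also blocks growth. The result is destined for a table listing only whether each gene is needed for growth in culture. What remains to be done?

Diagnosis: Nothing is wrong with this experiment for its purpose.

Staining beside the nucleus would deserve attention if you meant to name the channel's organelle. Degron fusions can appear misplaced despite normal growth, as one putative Toxoplasma transporter does even though the same terminus takes small tags. The cause and prevalence of that behavior are unknown. A location claim would call for stage-matched images of the untreated line and a small-epitope knock-in, with the small tag provisionally preferred in a conflict.

Your table, however, records only a growth requirement, and that conclusion holds wherever the fusion appears. The healthy untreated line shows that the tagged gene supplies enough function. The unaffected parent shows that auxin alone does not prevent plaques. Rescue and the independent knockdown tie the defect to loss of this gene's product.

Action: Quantify plaques for the parent, degron and rescued lines, each with and without auxin, as usual. Skip the extra localization line and enter the gene as needed for growth in culture.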